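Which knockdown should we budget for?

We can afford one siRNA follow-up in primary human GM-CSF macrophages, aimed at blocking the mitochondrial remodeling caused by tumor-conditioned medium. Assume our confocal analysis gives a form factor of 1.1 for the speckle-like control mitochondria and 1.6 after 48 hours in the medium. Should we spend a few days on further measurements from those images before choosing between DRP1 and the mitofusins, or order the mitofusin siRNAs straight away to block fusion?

Best answer: Spend the days on the images. Ordering mitofusin siRNAs assumes that the rise means fusion, and with your controls it could also accompany fission. You might use your only follow-up on the wrong process.

Form factor is perimeter²/(4π × area). It bottoms out at 1 for a circle, so your speckles are already about as low as they can go. Stretching one into a rod three times longer than wide gives roughly 1.5. Attaching a bud a quarter of its diameter gives about the same. Crowding can also raise the score if several mitochondria get outlined together. So far, your supposed result shows reduced circularity.

Here is how I would choose the target.

First, export length and area for each object, and compare the treated cells with their own 48-hour controls. Don't substitute sizes from an earlier harvest, because mitochondria could fragment at first and lengthen later.

Second, crop the high-scoring objects from both groups with some of their surroundings, shuffle them, and classify them without the labels. You are looking for longer, smooth tubules on the one hand, or small budded and dumbbell shapes among smaller fragments on the other. Together with size, this should carry most of the decision.

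Third, nudge the threshold up and down. If clumps fall apart, suspect optical merging, bearing in mind that a thin neck on a bud may also give way.

If you still can't tell, try live imaging or electron microscopy at 48 hours. For the latter, compare means and distributions of maximum Feret diameter, the widest span across each profile. Reduced diameters are compatible with fragmentation, although thinning or the loss of big mitochondria can look similar.

Hold the order until size and shape agree. Then target the mitofusins if they favor elongation, or DRP1 if they favor fission.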